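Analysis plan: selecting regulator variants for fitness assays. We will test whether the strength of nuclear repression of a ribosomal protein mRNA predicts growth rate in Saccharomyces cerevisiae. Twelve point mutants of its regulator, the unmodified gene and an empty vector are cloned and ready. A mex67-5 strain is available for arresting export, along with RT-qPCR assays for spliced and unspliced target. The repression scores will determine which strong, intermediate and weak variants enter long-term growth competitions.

Strain. Scores will come from mex67-5 rrp6Δ. In mex67-5 alone, exosome degradation of retained RNA could deplete the vector control and compress the scores, making our three classes arbitrary. Wild type and the two single mutants will serve as controls.

Timing. Early log cultures grown under selection at 25°C will be sampled and then split, with half moved to 37°C. A vector pilot covering 15 to 120 minutes will identify the first time at which pre-existing mRNA has mostly cleared while spliced signal still permits measurement of a severalfold decrease.

Scoring. With S defined as spliced RNA divided by SCR1, each variant receives 1 − S(variant)/S(vector) for the same strain, temperature and time. We will report pre-shift repression beside it. Unspliced RNA will be reported separately, since decay affects both forms.

Acceptance. The approach rests on thin evidence and has mixed success across laboratories. We will therefore assign classes only if RRP6 deletion raises the blocked control, the unmodified regulator reduces it, and in situ hybridisation confirms retention. If the control stays low, we will consider another nuclease, such as Rat1.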